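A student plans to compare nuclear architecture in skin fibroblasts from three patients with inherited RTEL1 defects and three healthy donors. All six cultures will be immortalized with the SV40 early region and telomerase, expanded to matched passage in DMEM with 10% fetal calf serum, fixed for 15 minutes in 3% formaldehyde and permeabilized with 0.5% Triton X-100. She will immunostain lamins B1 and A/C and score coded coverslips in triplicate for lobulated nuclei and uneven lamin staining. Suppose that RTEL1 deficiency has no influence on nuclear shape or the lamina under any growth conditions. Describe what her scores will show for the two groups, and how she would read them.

The scores respond to the outline of the nucleus and the distribution of accessible lamin epitopes. Anything that disturbs mitosis, ploidy or the lamina can raise them, so neither group will score zero even if RTEL1 is irrelevant.

Immortalization is the strongest such influence. SV40 large T antigen disables p53 and Rb, allowing cells with abnormal genomes and lobulated nuclei to keep dividing. However, all six cultures receive the same treatment and reach matched passage, so this raises the background in both groups. To create a false patient phenotype, it would have to act more strongly on patient cells. An interaction with RTEL1 deficiency, such as short telomeres causing more chromosome bridges and deformed nuclei, would itself be an influence of RTEL1 on nuclear shape, which the supposition excludes. Fixation and Triton can likewise add some wrinkling or patchy staining, but equally in both groups.

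The remaining risk is that each line carries its own donor background and clonal history. These can produce reproducible differences between lines, which triplicate coverslips will not average away. They have no particular reason to follow diagnosis, though. By chance alone, all three patient lines would rank above all three healthy lines about one time in twenty for a given score, and the gap would often be small.

She should therefore see some lobulated nuclei and uneven lamin B1 and A/C staining in every culture, probably more than in early-passage primary fibroblasts, with overlapping patient and donor values and no consistent patient excess. Comparing the three lines in each group, she would correctly read this as no detectable effect of RTEL1 deficiency on nuclear shape or lamin distribution in these immortalized cells, while being unable to exclude a subtle one.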